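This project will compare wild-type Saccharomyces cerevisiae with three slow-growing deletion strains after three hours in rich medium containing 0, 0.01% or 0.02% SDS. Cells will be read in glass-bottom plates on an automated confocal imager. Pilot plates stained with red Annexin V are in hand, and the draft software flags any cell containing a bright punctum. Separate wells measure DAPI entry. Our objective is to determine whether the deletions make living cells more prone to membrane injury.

**Rationale.** The software must classify puncta by location, because unstressed yeast expose phosphatidylserine at bud scars. This could flag tens of percent of healthy cells. Subtracting zero-dose wells is inadequate because treatment may shift the proportion of mothers, and new wounds on flagged cells add nothing to the count. Pilot plates lack a scar marker and will be repeated.

**Preparation.** Walls will be digested in buffered 1.2 M sorbitol with about 50 µg/ml Zymolyase 100T for 60–90 minutes at room temperature. Timing will be tuned per strain to admit the probe while preserving scars. Cells will receive red Annexin V for 20 minutes, followed by Calcofluor white. Stacks in both channels will span the entire cell.

**Classification.** Puncta at chitin rings will be rejected as scar signal. All others will be accepted, including those on compact chitin spots, since wounds accumulate chitin too. A mask based on Calcofluor intensity alone would erase real damage. Lysed and uniformly stained cells will form their own category.

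**Primary endpoint.** We will calculate 100 × (cells with at least one accepted punctum) / (all cells scored) and compare each dose with the same strain's mock wells.

**Quality control.** Scar staining has little published support and was seen in digested cells, so we will measure its frequency in every strain. We will verify by eye that mock puncta lie mainly on rings and that induced puncta coincide with chitin spots.

**Permeability.** Rapid calcium-dependent resealing appears to hide most wounds from dyes. Undigested cells will therefore spend 15 minutes in DAPI medium alone, with SDS, with 20 mM EGTA, or with both. Strong uptake only with both will support wounding followed by repair. Cortical Pkc1-GFP recruitment may provide corroboration.

**Reporting.** The endpoint describes phosphatidylserine exposure outside scars, and will not be presented as the fraction ever wounded. Uptake with EGTA will be labeled supporting evidence, since chelation may itself sensitize cells.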